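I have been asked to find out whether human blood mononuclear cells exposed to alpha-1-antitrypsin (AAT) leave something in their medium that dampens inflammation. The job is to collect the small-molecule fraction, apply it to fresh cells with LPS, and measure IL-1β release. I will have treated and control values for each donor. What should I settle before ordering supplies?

A quick negative could have me concluding that no transferable inhibitor forms, when I had merely picked an inactive preparation. Prolastin, recombinant AAT and affinity-purified AAT all give filtrates with no detectable effect. Native Zemaira gives one that lowers release by around a quarter to a half, and oxidizing the protein abolishes that. Equal milligrams won't make them equivalent.

So I need Zemaira in PBS, shielded from oxidants. Cells get 4 mg/ml for half an hour in serum-free RPMI. The supernatant then goes through a 3 kDa membrane, because leftover AAT would itself inhibit. Recipients get six hours in filtrate with 1 µg/ml LPS. I also need PBS-treated cells for my baseline and a no-cell AAT filtrate, which should do nothing.

Could I just shop for high thiol content? Free Cys232 is the leading explanation, but conformation or a co-purified protein might be what counts, so that wouldn't be enough. Any substitute must run beside Zemaira in several donors and consistently lower release beyond replicate scatter. I'll put native Zemaira on the order.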